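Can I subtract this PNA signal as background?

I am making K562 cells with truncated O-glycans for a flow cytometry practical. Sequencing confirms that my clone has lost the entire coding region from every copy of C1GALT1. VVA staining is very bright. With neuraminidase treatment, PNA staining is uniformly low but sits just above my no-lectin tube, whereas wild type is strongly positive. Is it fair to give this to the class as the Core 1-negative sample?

Low PNA readings arise from autofluorescence, binding to other surface structures and any Core 1 that remains. That last source matters in human COSMC knockouts, where the backup chaperone COSMC2 appears able to keep some synthase active. Your deletion removes the synthase itself, leaving nothing for either chaperone to fold. So yes, treat this signal as background and use the clone as your negative. Have the class treat and stain both lines identically, acquire them at the same settings, and subtract the clone's median fluorescence from the wild-type median.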